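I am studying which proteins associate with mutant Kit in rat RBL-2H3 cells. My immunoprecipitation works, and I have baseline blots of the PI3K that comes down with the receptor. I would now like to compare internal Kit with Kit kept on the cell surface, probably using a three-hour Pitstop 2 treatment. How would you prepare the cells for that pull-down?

First make sure there will be mature Kit left to precipitate. Closing the clathrin route evidently pushes the active receptor into a cholesterol-dependent one, which leads to degradation over your three-hour window. Less bait would then look like less binding.

1. Prepare four dishes containing solvent, 50 µM Pitstop 2, 1 µg/mL freshly dissolved filipin, or both drugs added at once. Filipin obstructs the second route.
2. Incubate them in the dark at 37 °C for three hours.
3. Fix and stain some cells from each to see whether Kit outlines the membrane.
4. Blot the input lysates, and normalise the upper, roughly 160 kDa Kit band to a cytosolic control.
5. Proceed with the doubly treated cells only if they show surface Kit and about as much mature receptor as the solvent dish.
6. Express bound PI3K per unit of precipitated Kit, checking whether filipin itself alters binding.

Protection by the pair is thinly documented and laboratories disagree, so confirm it in your rat cells before scaling up.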